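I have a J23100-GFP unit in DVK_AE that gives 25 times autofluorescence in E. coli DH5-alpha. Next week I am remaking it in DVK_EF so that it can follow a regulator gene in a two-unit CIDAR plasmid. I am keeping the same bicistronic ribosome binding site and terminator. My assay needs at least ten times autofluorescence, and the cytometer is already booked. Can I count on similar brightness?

No, expect roughly a twelvefold loss. The move replaces scar A with scar E just upstream of the -35 box, where RNA polymerase contacts DNA. Your bicistronic design only buffers translation. The predicted brightness is 1 + (25 - 1)/12, or three times autofluorescence, so hold the assay until you have measured it.

If you can, leave GFP first and move the regulator, checking its expression too. If GFP must go second, screen spacers, because one designed to be neutral may well miss your target.

Work in the E construct, your worst context. Add 36 random bases between scar and promoter by inverse PCR, using two 5'-phosphorylated primers with 18 degenerate bases apiece, followed by DpnI and blunt ligation. Measure about two 96-well plates of clones, and pick those whose geometric means match your DVK_AE strain. Retest and sequence them. If none match, change the promoter or ribosome binding site.

Use the winning spacer and promoter as one part. Confirm that it performs behind another junction and in the finished two-unit plasmid.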